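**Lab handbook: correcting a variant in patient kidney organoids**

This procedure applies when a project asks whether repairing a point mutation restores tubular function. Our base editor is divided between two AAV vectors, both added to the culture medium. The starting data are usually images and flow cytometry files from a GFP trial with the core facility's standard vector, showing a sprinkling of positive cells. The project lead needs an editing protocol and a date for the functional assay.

The fraction of cultured human kidney cells that AAV labels depends heavily on the capsid. A split editor needs both halves in one cell, so poor delivery can make a useful correction look ineffective.

1. Before packaging the editor, compare AAV6 with AAV2 using one reporter cassette. AAV6 is the first choice because it can reach most of an organoid where AAV2 gives little signal. Supporting evidence is sparse, so confirm this in your line.
2. Count dissociated siblings and give intact, suspended organoids 100,000 vector genomes per cell. Equal dosing makes the comparison fair.
3. At 72 hours, score live single cells against an untreated control. Also stain sections with LTL, because surface brightness does not prove delivery to internal proximal tubules.
4. Package both halves in the better capsid. Use the lowest adequate dose that leaves viability and injury markers unchanged, since damage confounds functional assays.
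5. Measure editing and function over several weeks before fixing the assay date. Even with widespread GFP, fewer than one target copy in ten may be edited.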